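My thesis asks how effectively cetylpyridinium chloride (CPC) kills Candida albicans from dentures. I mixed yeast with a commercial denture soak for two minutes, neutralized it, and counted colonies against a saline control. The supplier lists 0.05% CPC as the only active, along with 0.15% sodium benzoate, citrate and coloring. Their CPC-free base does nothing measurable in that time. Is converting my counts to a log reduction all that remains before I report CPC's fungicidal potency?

Your counts measure the soak's potency. The inactive base shows that the excipients do not kill, but they could still be suppressing CPC. **You need to test CPC alone and then add the excipients back.**

1. Look through the whole formula for possible inhibitors. CPC is cationic, so start with aromatic or hydrophobic anions such as benzoate, which may draw it into micelles and leave less free to attack membranes. Use mM = 10,000 × percent (w/v) / molecular weight. Your sodium benzoate (144 g/mol) is about 10 mM, well above your CPC (340 g/mol) at about 1.5 mM.

2. Set up the soak, 0.05% CPC alone, CPC plus benzoate, CPC plus citrate, and the base. Use the product's concentrations, with the same pH, organic soil, inoculum and two-minute exposure throughout. This comparison matters most, since repeating the soak alone cannot expose the bias.

3. Neutralize promptly. For each mixture, verify that a small yeast inoculum is recovered from the neutralized liquid and that carryover does not prevent growth. Establish each detection limit.

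4. Calculate log10(control count / treated count), using viable counts per mL and controls handled identically. An excipient is antagonistic if it lowers this value by more than replicate variation. If CPC leaves no colonies with or without it, repeat with shorter contact or equally diluted mixtures before ruling out an interaction.

5. Combine the ingredients and see whether they perform like the soak. A leftover difference points to another interaction or a different CPC content.

The evidence for benzoate's effect comes from small laboratory experiments on one virus strain, and the mechanism is less certain than the effect. Your comparison will show whether it matters for yeast. Until then, report the result for the formulation, note that it probably underestimates CPC alone, and apply no numerical correction.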